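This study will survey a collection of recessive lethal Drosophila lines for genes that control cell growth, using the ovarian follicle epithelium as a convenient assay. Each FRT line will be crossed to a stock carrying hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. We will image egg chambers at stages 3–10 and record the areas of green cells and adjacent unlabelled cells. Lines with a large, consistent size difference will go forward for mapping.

Primary analysis. Chambers will be staged before measurement, and GFP will be accepted as evidence of genotype only before stage 6. Later, non-mutant cells can also fluoresce, probably through incomplete repression of strong actin-Gal4. Including them would pull size ratios towards one and could make us discard strong hits.

Later growth. No line will be declared negative at stage 6 or beyond on green cells alone. Those stages will be assessed in clones lacking ubiquitin-driven nuclear GFP, which does not depend on Gal4.

Handling controls. Mechanical injury can remove that marker from apparently healthy cells. We will therefore part ovarioles gently with needles and pipette them only once fixed, using 1000 µl tips. Scorers will seek twin spots outside polar and stalk cells, omit patches with condensed DNA and diffuse nuclear signals, and examine identically processed ovaries incapable of forming clones.

Validation. The age cutoff has only unquantified support from one laboratory. We will count green cells at every stage in otherwise matched females without FLP, under the same temperature, staining and imaging conditions.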